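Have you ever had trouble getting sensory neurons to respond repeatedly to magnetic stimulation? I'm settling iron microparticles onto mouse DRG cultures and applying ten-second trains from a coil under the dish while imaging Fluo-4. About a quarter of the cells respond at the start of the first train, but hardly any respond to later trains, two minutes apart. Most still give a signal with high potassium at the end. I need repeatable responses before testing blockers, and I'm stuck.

My first suspicion is that the first train moves the particles, dragging them off cells or into chains, so later trains deliver little force. The potassium response argues against general cell death, though it doesn't test mechanosensitivity.

1. Check for movement by comparing brightfield images before and after the first train. If particles shift, attach them with a coating such as poly-lysine or concanavalin A, allow 20 to 30 minutes for binding, and wash off loose ones. Coated superparamagnetic beads clump less between trains, but pull more weakly.

2. If they stay put, suspect desensitisation, since ten seconds is a long stimulus. Try trains of 0.5 to 1 second, just above threshold, five to ten minutes apart.

3. The first response could reflect membrane injury. Check whether those particular cells return to baseline, retain Fluo-4 and respond to potassium. If they take up propidium iodide, reduce the current or loading.

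To separate these quickly, gently poke a former responder with a glass probe. A response points towards lost particle coupling. Run a dish without particles too, to exclude coil vibration.

Aim for three similar responses before adding blockers. If rundown persists, compare first responses in sister dishes given blocker or vehicle, across several cultures, which needs no repeat stimulation.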